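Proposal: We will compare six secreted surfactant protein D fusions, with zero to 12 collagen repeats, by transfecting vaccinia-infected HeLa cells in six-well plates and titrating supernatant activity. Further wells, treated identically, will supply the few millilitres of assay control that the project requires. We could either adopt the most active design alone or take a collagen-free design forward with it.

Review: Picking one winner from a quick screen makes me ask whether the final material will be made differently. Activity depends on how much protein is secreted as well as how good it is, so a new production route can reorder candidates. With this scaffold, collagen-containing winners can express poorly once moved into the viral genome and fall behind a collagen-free fusion with a linker. That unexplained reversal is why a project ending in a recombinant should build both.

It requires the move into the genome, though, and your supply comes from more of the same transfected wells. The screen therefore measures the very process you will use, and a second design adds nothing. Adopt the one with the highest reproducible activity per volume, whatever its collagen length, and pool and aliquot its supernatant.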